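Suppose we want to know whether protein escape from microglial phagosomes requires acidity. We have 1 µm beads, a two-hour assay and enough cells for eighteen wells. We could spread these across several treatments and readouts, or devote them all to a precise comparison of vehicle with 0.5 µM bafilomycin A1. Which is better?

The second design trusts one inhibitor to be absolute, yet a fraction of an activity can sustain a response. The inhibitor LDN-193189, for instance, silences a signalling branch under one growth factor but only weakens it under another, making the branch easy to underrate. Here, surviving proton pumping could make acidity look irrelevant.

In dendritic cells, this bafilomycin dose can permit escape that ammonium chloride blocks, probably because mild acidification persists. Evidence across labs is inconsistent, so test the microglia using the first design. Compare vehicle, bafilomycin and the lowest neutralising dose of ammonium chloride, measuring both escape and phagosomal pH throughout. However precise, a null result from bafilomycin alone supports only "strong acidification is not required".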